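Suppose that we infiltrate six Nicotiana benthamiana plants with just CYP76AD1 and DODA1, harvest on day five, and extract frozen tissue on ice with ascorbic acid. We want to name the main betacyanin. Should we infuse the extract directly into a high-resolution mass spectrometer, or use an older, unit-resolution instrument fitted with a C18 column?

Oxidation is the usual worry, but cold extraction with an antioxidant limits it. More troublesome is that infusion would name a compound from one property. Whatever shares that property joins the signal, and the expected compound gets the credit. On DNA gels, for instance, certain folded single strands travel alongside assemblies of several strands and can be mistaken for them.

Here the property is mass. Betanin, the 5-O-glucoside of betanidin, and gomphrenin I, the 6-O-glucoside, both give m/z 551.15 at any resolution. Infusion could therefore suggest plentiful betanin where there is hardly any.

Choose the instrument with the column. Limited evidence indicates that these leaves make mainly gomphrenin I, probably because a host enzyme adds the glucose at position 6. Run 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes, confirm that betanin and gomphrenin I standards separate, and name the leaf pigment by its retention time against both.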